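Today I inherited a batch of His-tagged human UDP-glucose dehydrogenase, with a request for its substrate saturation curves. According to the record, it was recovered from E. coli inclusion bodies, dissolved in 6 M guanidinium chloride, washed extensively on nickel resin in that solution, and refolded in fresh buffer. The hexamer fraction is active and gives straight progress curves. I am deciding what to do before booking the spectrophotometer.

Enzyme purified in its folded state from E. coli carries inhibitory UDP-4-keto-xylose and needs a borate wash. This batch was washed while fully unfolded, so it had no binding pocket to retain the nucleotide, and the refolding buffer supplied none. I can use it as it is.

I will vary each substrate with the other near saturation, measure initial slopes at 340 nm before 10% depletion, and fit the curves, allowing mild negative cooperativity for NAD+. Because the protein was refolded, I will note that turnover per subunit assumes it is all active.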